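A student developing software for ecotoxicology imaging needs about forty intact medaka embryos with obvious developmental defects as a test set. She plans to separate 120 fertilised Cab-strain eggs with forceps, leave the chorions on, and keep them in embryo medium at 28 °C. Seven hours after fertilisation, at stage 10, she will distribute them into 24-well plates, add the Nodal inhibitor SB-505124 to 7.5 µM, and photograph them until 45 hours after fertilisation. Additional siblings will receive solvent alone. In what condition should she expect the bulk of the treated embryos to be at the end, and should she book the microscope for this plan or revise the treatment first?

The chorion is the first thing to consider, since it stands between the drug and the embryo. Medaka chorions are tough, but mechanical toughness says little about permeability to a small, fairly lipophilic molecule such as SB-505124, and her exposure is continuous. Leaving them on also supports malformed embryos that might otherwise fall apart. Separating eggs with forceps may damage a few, but hardly enough to threaten forty out of 120.

The inhibitor blocks ALK4, ALK5 and ALK7, so it affects activin and TGF-beta signalling as well as Nodal. That would complicate a claim about mechanism, but she only needs visible defects. The concentration is below the tens of micromolar often used for complete blockade in zebrafish, yet well above that needed to inhibit the receptors, and doses need not transfer between species. Even partial inhibition should disturb the prechordal plate and anterior midline, which need strong signalling.

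Timing could spoil things if mesendoderm had already been specified, but stage 10 is the early blastula, leaving hours for entry before gastrulation. Nor does losing Nodal usually mean early disintegration. Embryos lacking much of their mesendoderm can still form a head and a distorted axis, and at this age they do not depend on circulation. By 45 hours at 28 °C, normal siblings should have clear eyes and somites, making the contrast easy to see.

The solvent, presumably DMSO, would be below 0.1 percent from an ordinary 10 mM stock, and her sibling controls cover it. The plastic and the yolk's oil may take up some compound, but probably too little to exhaust the surrounding bath.

She should book the microscope and keep the treatment as written. I expect most treated embryos to be intact and alive at 45 hours but plainly malformed, with shortened axes, deficient notochord and trunk somites, and reduced heads with close-set or fused eyes. Severity will vary, but I am fairly confident she will get her forty.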